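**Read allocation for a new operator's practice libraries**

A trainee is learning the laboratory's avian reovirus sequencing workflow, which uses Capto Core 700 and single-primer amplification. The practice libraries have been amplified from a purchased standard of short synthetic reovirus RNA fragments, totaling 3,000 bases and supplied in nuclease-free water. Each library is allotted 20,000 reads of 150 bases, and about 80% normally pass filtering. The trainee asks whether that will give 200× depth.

The allocation is sufficient, and the preparation needs no change.

Read budgets for this workflow go wrong when the input is a field isolate grown in chicken cells. Host RNA survives the resin and is amplified, often leaving just 1–5% viral reads unless rRNA is depleted before cDNA synthesis. This standard is synthetic RNA in water. It contains no chicken RNA to compete for reads, so the normal depth calculation applies.

The raw reads needed equal depth × target length / (usable read length × fraction passing × fraction on target). With a modest allowance for primer artifacts, that is 200 × 3,000 / (150 × 0.8 × 0.9), or about 5,600. The allotted 20,000 covers this more than three times over.

Pool the libraries evenly and sequence them. Trim the reads, map them to the supplier's reference, and check each fragment's coverage, because amplification can be uneven. Use the result to judge the trainee's technique, but do not carry its on-target fraction over to cultured isolates.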